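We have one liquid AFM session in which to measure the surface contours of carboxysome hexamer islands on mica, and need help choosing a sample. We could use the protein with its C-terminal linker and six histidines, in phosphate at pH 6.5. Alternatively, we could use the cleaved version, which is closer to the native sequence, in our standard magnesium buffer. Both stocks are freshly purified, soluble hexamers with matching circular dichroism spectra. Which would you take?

Most people would fear that the extra residues disturb folding, but matching spectra and intact hexamers make that unlikely.

Think instead about what will touch the mica, because you are measuring the contours of something easily bent while it is fixed to something that will not bend. Broad, close contact tends to iron out such a specimen. A few supple links can keep it in place while leaving its edges free to lift.

The histidine tails probably provide those links. Without them, you may spend much of your session looking at empty mica, and the magnesium and extra protein needed to get coverage can yield flat sheets. The relief at stake is only about a nanometre across a patch some 30 nm wide. You could lose it entirely, and trust the result all the more because the sequence was nearly native.

Take the tagged protein in the phosphate buffer, and keep divalent cations out. The mild acidity matters, since the histidines bind mica better as they gain charge. Apply 50–100 ng and rescan for up to an hour. If the surface stays bare, go down half a pH unit or add protein in small increments, because coverage can jump abruptly from none to complete. You want exposed mica between islands as a height reference, against which a tethered 3.5 nm hexamer should stand roughly 4–5 nm high. Then measure the contours from cross-sections through individual patches in single scans.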